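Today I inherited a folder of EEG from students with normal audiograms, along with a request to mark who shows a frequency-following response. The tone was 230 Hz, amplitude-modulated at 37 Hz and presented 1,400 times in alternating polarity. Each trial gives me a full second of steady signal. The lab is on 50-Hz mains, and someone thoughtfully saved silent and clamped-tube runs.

First I must write down three targets, any of which will count: 193, 230 and 267 Hz. Modulation puts all three in the sound. Although the sidebands are acoustically weaker, a healthy student could show one without a carrier peak, and I would miss that person by looking only at 230 Hz. None falls on a multiple of 50, so all stay. The 37-Hz envelope gets its own analysis.

I'll subtract the polarity averages, since summing would erase my targets, and take an unpadded one-second FFT. Each target's power gets divided by the mean of 20 neighbors, avoiding mains lines and envelope harmonics. Three chances mean testing at 0.05/3, so everyone faces a cutoff of 4.54 from F(2, 40).

Matched numbers of silent epochs will give me a false-positive estimate, and the clamped runs will expose leakage.

I expect few extra responders, and the evidence for that gain is slim, so my table will show who passed where. Anyone missing all three gets a noise and trial-count review, then the label "not detected."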